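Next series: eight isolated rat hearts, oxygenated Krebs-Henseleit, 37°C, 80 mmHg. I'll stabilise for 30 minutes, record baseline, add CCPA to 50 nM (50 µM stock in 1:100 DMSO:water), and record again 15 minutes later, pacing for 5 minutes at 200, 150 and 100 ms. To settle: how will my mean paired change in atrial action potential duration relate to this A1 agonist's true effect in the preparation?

A1 receptors activate Gi, opening atrial GIRK potassium channels and speeding repolarisation, so 50 nM CCPA should clearly shorten the action potential within minutes. A paired comparison also includes anything caused by solvent or elapsed time. Here the stock is about 1% DMSO and is diluted 1,000-fold, leaving 0.001%, far too little to matter electrically. The recordings are only about 15 to 30 minutes apart, and a stabilised, well-oxygenated heart should drift little over that interval compared with the drug response. My mean paired change should therefore be a good estimate of CCPA's true shortening effect at each cycle length, within the sampling error of eight hearts.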